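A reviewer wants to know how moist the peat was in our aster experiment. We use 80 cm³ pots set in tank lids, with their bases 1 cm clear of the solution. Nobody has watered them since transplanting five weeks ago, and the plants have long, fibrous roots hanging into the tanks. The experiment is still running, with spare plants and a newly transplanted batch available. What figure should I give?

Most people would answer that unwatered peat above the liquid must be dry. That could be wrong by 40 percentage points or more. Surface tension draws wet roots together, and a bundle of only three can carry enough solution upward to hold a pot above 70% water by volume.

Note the gap and pot height, then look beneath the lids with a mirror, since raising the plants can create bundles. Count the pots with no roots in the liquid, those with separate roots, and those with an unbroken wet bundle. Weigh and oven-dry several of each kind from both batches. Percent water is 100 × grams lost / 80.

Give the reviewer each group's share and moisture at both ages, and say whether roots linked the peat to the solution. Unconnected pots may fall below 30%, while those with separate roots cannot be predicted safely.

These guide values have little evidence behind them, so rely on your measurements. To confirm the cause, part a few bundles and watch whether those pots become drier than untouched ones.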